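Dear student,

A cell with one inactive and one active X chromosome can seem to have a surplus of the inactive one when copies are counted by Hi-C, which sequences contacts between stretches of DNA. Its folding possibly changes how many contacts are recovered.

Similarly, a gene-silencing RNA can look weak when its target sits far along a lengthy fluorescent reporter, perhaps because translation continues after a distant cut. Each readout responds to something besides the quantity wanted. Keep that in mind for your project.

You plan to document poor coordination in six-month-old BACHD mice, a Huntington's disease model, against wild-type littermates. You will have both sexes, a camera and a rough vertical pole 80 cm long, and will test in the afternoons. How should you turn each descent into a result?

The obvious number is time, but time records how an animal travels as well as how ably. Whenever a second trait feeds a score, the group richer in it gets false credit. Sliding, weak braking or eagerness to leave a height could do here what folding may do in Hi-C, though these explanations are untested. You might then declare your mutants unusually agile.

Impaired mice can finish first. BACHD mice can outpace wild-types from 2 to 12 months despite rotarod deficits. Laboratories disagree, so pilot your pole and use two-sided tests. Train on one day and film five trials the next, at least 30 minutes apart. Score starting latency, turning time and total time separately, and count slides and falls. Also analyse controlled descents alone, reporting exclusions by genotype, and never interpret a quicker descent with more errors as better coordination.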